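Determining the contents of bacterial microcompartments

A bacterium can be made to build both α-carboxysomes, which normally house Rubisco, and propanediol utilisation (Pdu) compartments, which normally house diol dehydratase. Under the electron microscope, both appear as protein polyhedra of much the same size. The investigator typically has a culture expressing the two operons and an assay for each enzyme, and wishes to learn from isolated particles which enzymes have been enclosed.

Two purifications are required. Although the compartments resemble each other and can share shell proteins, the standard procedure for either may recover no detectable activity from the other. Absence from one preparation is thus weak evidence of failed encapsulation. Split the culture before breaking the cells, apply each established procedure to one portion, and measure both enzymes in both preparations. Leave the procedures unaltered, as the basis of their selectivity is unknown. The evidence extends only to this pair in Salmonella, and other hosts should be checked by processing single-operon strains both ways.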